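A tumor immunologist would assume that anti-CD4 acts only on the mouse's immune cells. Yet I read that it can itself slow MOPC315 myeloma, probably because the tumor carries CD4 too. Protective helper T cells could then look dispensable.

Cytometrists have similar trouble counting innate lymphoid cells with a Rorc reporter. The far commoner T cells also carry it, and those showing little receptor escape exclusion and swell the total. Both methods trust a label to pick out one population in mixed company.

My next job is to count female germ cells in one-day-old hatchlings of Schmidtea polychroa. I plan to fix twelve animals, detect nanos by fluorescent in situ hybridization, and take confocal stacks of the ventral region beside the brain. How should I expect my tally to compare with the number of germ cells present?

I too am letting one label define a cell type, so anything else expressing it will join my total. Here nanos is my CD4 or Rorc, and somatic cells near the brain could be my tumor or stray T cells. I suspect an overcount.

There is a close precedent. In newly hatched sexual S. mediterranea, about 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic. Female counts run roughly 2.5-fold high, while male counts are unaffected. I cannot borrow that factor for another species.

I will therefore label piwi-1 in a separate channel, confirm that neoblasts stain clearly at that depth, and count nuclei surrounded by both signals in single sections. I won't substitute klf4l, which marks only about 56% of female hatchling germ cells in S. mediterranea. A separate tally of nanos-only cells should show whether my species shares the problem.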